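A membrane biochemist would naturally assume that two proteins which both resist cold detergent, and both dissolve in warm, are equally attached to lipid rafts. But cold spares even weak attachments, and warmth breaks even strong ones. A difference can emerge near 20°C, where only the weaker gives way.

Likewise, a Borrelia mutant can seem as infectious as its parent in immunodeficient mice, probably because bacterial numbers level off in so hospitable an animal. A lower dose pulls the strains apart. Both comparisons fail when conditions push good and poor performers to the same limit.

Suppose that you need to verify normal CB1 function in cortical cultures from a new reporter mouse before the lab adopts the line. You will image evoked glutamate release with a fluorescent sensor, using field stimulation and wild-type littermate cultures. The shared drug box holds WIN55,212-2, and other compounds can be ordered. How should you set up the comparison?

Any certificate of normality depends on how demanding the test was, because an output at its limit hides differences beneath it. High-efficacy WIN could act like the cold extraction or the heavy inoculum, suppressing release equally in both genotypes. We might then adopt a defective line.

The parallels suggest simply using less drug, but that is unreliable for CB1. In hippocampal recordings, WIN can show a normal curve, even a normal EC50, with receptor function so poor that endocannabinoid signaling nearly disappears. Receptor reserve probably contributes. Results elsewhere are mixed, so check for this in cortical imaging as follows.

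1. Order the endogenous agonist 2-AG and the partial agonist THC.
2. Begin with 0.1–10 µM 2-AG and 0.01–1 µM THC, adjusting until responses plateau.
3. Stimulate at 0.1 Hz, and run WIN alongside.
4. Compare EC50s and maxima between genotypes.
5. Approve the line only if 2-AG and THC responses are preserved too.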